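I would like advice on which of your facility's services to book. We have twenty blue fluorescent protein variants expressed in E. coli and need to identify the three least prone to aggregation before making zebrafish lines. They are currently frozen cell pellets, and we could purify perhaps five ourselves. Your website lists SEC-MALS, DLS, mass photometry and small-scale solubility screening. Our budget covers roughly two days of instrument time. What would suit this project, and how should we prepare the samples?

I'd book small-scale solubility screening for all twenty, then SEC-MALS on the best five. The screen needs no purification, and SEC-MALS separates monomers from oligomers and aggregates. Allow roughly half a day for screening, a day for SEC-MALS and the remainder for DLS, with a gap between bookings to purify.

- For screening, keep the pellets frozen and include a known monomer such as mTagBFP2 or mEGFP, ideally grown identically. Request lysis in a mild detergent such as B-PER and rank by the fraction extracted, because sonication can disperse fluorescent aggregates into the supernatant. This doesn't hold everywhere, so have a few lysed both ways and check that the control extracts fully. Compare total and soluble fractions by gel and fluorescence, and check recovery through a 0.22 µm filter, since small aggregates survive spinning.
- For SEC-MALS, aim for 200 µL at 2 to 5 mg/mL in PBS, freshly purified and filtered. Bring matching buffer and the sequences, and note any losses during concentration.
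- For DLS, save about 50 µL at 1 mg/mL before filtration. Comparing fresh samples with ones held overnight at 28 °C reveals slow aggregation at zebrafish temperature.

I'd skip mass photometry, because a 27 kDa monomer is near or below its usual limit and nanomolar measurements miss weak association.

Choose the three with high recovery, monomeric mass and little change on incubation, provided they are bright enough. Before raising lines, inject their mRNA into embryos, using the intended fusion if there is one, and look for puncta. Please confirm sample volumes when booking.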